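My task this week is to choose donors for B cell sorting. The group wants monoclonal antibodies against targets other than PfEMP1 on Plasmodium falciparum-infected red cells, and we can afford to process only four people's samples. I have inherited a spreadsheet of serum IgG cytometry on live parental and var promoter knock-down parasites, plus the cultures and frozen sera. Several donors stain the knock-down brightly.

A quick ranking by knock-down brightness could hand me strong PfEMP1 responders, since leftover PfEMP1 may supply about half that signal. Lacking an SBP1 knockout, I will expose the knock-down to 10 µg/mL trypsin for 15 minutes at 37 °C, quench with inhibitor, wash, and restain. Then I will rank donors by the background-corrected binding that survives. This gentle dose should clear sensitive PfEMP1, whereas 1 mg/mL would also destroy RIFINs that we want. The selectivity is not firmly established, so I will blot for RIFIN and STEVOR before thawing anyone's B cells.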